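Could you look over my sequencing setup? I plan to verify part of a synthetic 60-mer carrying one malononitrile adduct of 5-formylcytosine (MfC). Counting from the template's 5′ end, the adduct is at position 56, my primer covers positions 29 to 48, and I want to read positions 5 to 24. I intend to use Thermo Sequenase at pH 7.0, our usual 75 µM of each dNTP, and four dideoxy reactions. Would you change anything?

Position 56 lies behind your primer, in the template's 3′ overhang. The polymerase will start copying at position 28 and travel towards position 1, so it never has to place a nucleotide opposite the adduct.

MfC calls for a different mix when it lies in the stretch being copied. In that arrangement, Thermo Sequenase at pH 7.0 adds either A or G opposite it, and A causes a pause that leaves bands resembling real terminations. One then lowers dATP to 37.5 µM and raises dGTP to 150 µM to reduce those stops. Your enzyme will copy only ordinary bases, which leaves that adjustment nothing to correct.

Anneal the primer, set up the four reactions with your normal terminator amounts, and separate the products on a denaturing gel. Reading upwards gives the complement of the template, running from position 24 to position 5 across your region of interest. The ladder will carry no information about the adduct itself, but your question doesn't require any. Go ahead with 75 µM of each dNTP.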